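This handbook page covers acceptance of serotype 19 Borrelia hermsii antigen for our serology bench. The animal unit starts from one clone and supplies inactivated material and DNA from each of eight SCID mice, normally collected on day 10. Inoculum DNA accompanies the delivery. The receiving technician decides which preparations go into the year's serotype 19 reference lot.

Pooling on arrival would probably put several serotypes under one label. Gene conversion needs no antibody pressure, so expect variants beside the founder in most day-10 cultures.

1. Request the earliest workable harvest and minimal outgrowth, because both limit the time for variants to accumulate.
2. Set that day by typing a pilot series beginning around day 3. Timing evidence is slim, and support for day 3 comes only from immunocompetent animals.
3. Amplify each preparation's vmp expression locus and run it, cut and uncut, beside the inoculum. Additional bands in a complete digest suggest a mixture.
4. Read the sequencing traces for overlapping peaks, since mixed cultures can still match the founder best. Settle unclear cases by deep sequencing, because a handful of clones easily misses a minority.
5. Combine only preparations pure enough for the assay, then immunoblot to confirm the protein. Mixed ones may serve assays that ignore serotype.
6. If few qualify, order earlier or recloned material and type it again, since switching can recur. Consider recombinant Vmp when specificity must be strict.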